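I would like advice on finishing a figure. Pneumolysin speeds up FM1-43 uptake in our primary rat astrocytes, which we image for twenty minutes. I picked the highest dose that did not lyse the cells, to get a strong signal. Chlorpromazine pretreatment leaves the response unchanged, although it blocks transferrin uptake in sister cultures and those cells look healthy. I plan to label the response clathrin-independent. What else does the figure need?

The usual practice is to validate toxin and inhibitor separately, as you did, but that never tests whether cells tolerate both. Chlorpromazine can block pneumolysin-induced uptake at a low toxin dose, yet increase cytotoxicity and fail to block at higher ones. Evidence for this is limited and the mechanism is unproven, so check your own astrocytes.

1. Run vehicle, chlorpromazine, toxin and the combination at your present toxin dose and at a half, a quarter and an eighth of it.
2. Most importantly, count propidium iodide-positive cells over total cells in every group during those twenty minutes.
3. Keep doses where uptake is still stimulated, permeabilization is below about 5%, and chlorpromazine adds no damage. If none qualifies, switch inhibitors.
4. Scale traces to their starting values, divide toxin by vehicle and combination by drug alone, and compare curve areas within experiments.
5. Cross-check with dynasore and potassium depletion, verifying activity and monitoring damage again.

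If inhibition vanishes only where damage climbs, those doses cannot identify the route. For now, your legend can say only that chlorpromazine did not reduce uptake at the tested dose.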